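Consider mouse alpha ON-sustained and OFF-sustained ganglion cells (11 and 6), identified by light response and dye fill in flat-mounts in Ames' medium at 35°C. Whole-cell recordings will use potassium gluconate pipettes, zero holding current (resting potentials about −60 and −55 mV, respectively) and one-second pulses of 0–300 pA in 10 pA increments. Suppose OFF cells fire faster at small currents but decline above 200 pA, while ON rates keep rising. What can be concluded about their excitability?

Let's draw the two curves. The OFF curve rises early and turns over above 200 pA, while the ON curve keeps climbing. If OFF spikes shrink and fail on a depolarised plateau, we are seeing depolarisation block.

Now we mark the starting voltages, 5 mV apart. With a rough input resistance of 50–100 MΩ, that corresponds to 50–100 pA, enough to explain much of the OFF advantage at small currents. To explain the turnover as well, it would need to shift the curve by at least 100 pA, at the top of that estimate, and conductance rises during firing. More fundamentally, these are the cells' own resting potentials. Starting nearer threshold is part of being more excitable, so holding both at one voltage would answer a different question.

Next we consider what touches the cells. Gluconate introduces a junction potential of roughly 10–15 mV, but it is shared and leaves the difference intact. The pipette solution and dye also dialyse both types alike, and uncompensated series resistance distorts the recorded voltage without changing the injected current. Rundown could mimic block late in an ascending series, but it would have to strike OFF cells selectively. That is unlikely in stable recordings, and repeating a small pulse at the end would reveal it.

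Finally, Ames' medium at 35°C keeps the circuit working, and the identifying light also adapts the retina. Tonic synaptic input can therefore contribute to both resting potential and conductance. This is a real contribution, which limits how we assign the mechanism without invalidating the measured responses.

We can conclude that, from rest under these conditions, OFF-sustained cells respond more strongly to weak input but have a narrower operating range, probably because they enter depolarisation block earlier. ON-sustained cells sustain increasing rates through at least 300 pA. Attributing that difference specifically to intrinsic spike-generating channels would take synaptic blockers and matched starting voltages.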